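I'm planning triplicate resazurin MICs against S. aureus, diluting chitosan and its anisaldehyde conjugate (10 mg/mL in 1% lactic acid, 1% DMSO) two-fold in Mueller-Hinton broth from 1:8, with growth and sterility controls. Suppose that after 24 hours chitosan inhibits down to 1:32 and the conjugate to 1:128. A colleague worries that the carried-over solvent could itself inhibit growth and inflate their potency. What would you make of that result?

If these potencies proved misleading despite good growth and sterility controls, the solvent would be a natural suspect, since neither control contains it. What matters is how much reaches the endpoint wells.

Taking the dilutions as final, the 1:8 well contains 0.125% lactic acid, roughly 14 mM, which could acidify the broth enough to affect growth. At 1:32, however, there is only about 0.03%, or 3.5 mM, and at 1:128 less than 1 mM. Inhibiting S. aureus generally takes roughly tenths of a percent, and chitosan's amines and the broth buffer part of the acid. DMSO is at most 0.03% at the endpoints, around a hundredfold or more below inhibitory levels. The plate also provides its own check: the chitosan wells at 1:64 and 1:128 support growth, although they hold at least as much solvent as the conjugate's last inhibited well.

A subtler possibility is that mild acidification protonates chitosan and strengthens its activity. This could modestly influence the absolute MIC, but there is four times more acid at the chitosan endpoint, so it would tend to understate the conjugate's advantage.

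If the conjugate is a Schiff base, it may also partly hydrolyse in the acidic stock. Released anisaldehyde would amount to a few tens of micrograms per millilitre at most at 1:128, well below what this weak antibacterial needs alone. Hydrolysis is thus an unlikely source of the advantage, although fresh stocks are sensible.

The result should be read as real inhibition, with MICs of about 313 µg/mL for chitosan and 78 µg/mL for the conjugate, making the conjugate preparation about four times as potent under these conditions, within the resolution of two-fold dilutions. A solvent-only row would document the point for the colleague, and should show growth at both endpoints.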